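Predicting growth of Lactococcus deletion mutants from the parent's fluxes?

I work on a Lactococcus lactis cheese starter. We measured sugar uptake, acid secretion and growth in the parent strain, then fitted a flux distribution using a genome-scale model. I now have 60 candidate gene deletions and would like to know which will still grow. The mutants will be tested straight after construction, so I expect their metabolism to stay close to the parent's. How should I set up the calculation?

Best answer: A flux has a numerical value only relative to the way its reaction is written. Multiply all the coefficients by ten, and the same chemistry runs at a tenth of the flux. The amount of each metabolite made per hour stays the same.

This matters because the usual tool, minimization of metabolic adjustment (MOMA), adds up absolute or squared flux changes. Both versions make reactions with small coefficients costly to adjust, so equivalent Lactococcus models can disagree about whether a mutant lives. Use Minimization of Metabolites Balance (MiMBl), which compares metabolite production instead.

1. Split every reversible reaction into two nonnegative fluxes, in both your stoichiometric matrix S and your parent distribution w.
2. For each intracellular metabolite, define turnover as tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ. Leave ATP, NADH and other cofactors in, since they help constrain the answer.
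3. Set the reactions lost with the gene to zero, keeping Sv = 0 and your bounds.
4. Minimize Σₘ(pₘ + nₘ), with tₘ(v) − pₘ + nₘ = tₘ(w) and pₘ, nₘ ≥ 0.
5. Fix that minimum and minimize Σ|vᵢ − wᵢ|/|wᵢ| over reactions with nonzero wᵢ. This only breaks ties, as it cannot see newly used routes.
6. Take the biomass flux as mutant growth.

To test your code, multiply a few reactions by 100 and divide their bounds and reference fluxes by 100. Neither growth nor the minimum distance should move. Look for reactions running both ways at once, which fakes turnover, and block this with binary direction variables if needed. Also find the lowest and highest growth possible at the minimum distance.

Your biggest remaining uncertainty is w, because uptake and secretion rarely pin down internal fluxes. Rerun with other equally good fits, and add carbon-13 data if you can. Evidence for accuracy is thin and comes from yeast, so compare against any mutants you already have.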